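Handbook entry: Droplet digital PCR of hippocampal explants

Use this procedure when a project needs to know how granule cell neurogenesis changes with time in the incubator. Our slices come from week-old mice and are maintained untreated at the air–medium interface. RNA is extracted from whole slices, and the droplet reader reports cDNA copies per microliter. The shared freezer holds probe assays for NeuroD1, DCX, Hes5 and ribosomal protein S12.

1. Run DCX, Hes5 and the S12 reference. Do not judge neurogenesis by NeuroD1, despite its stage specificity in vivo. Its message can persist for a fortnight in explants that have lost about 90% of their granule cell output, and counting molecules more precisely cannot fix that.

2. Pool four to six slices at dissection and at days 1, 3, 7 and 15. Starting after a recovery week misses most of the change.

3. Divide target copies by reference copies, divide that ratio by its day 0 mean, and multiply by 100. This corrects for input, provided S12 is stable, which you should check against a second reference.

4. Expect roughly half of baseline on day 3 and about a quarter later. These provisional guides come from sparse qPCR evidence, and neuron production falls further.

5. Confirm with cells, because transcripts are indirect. Pulse sister cultures with BrdU on days 0–2 or 7–9, wait 14 days, and compare BrdU/Prox1 cells per dentate area. Repeat this for any added drug, since treatments can uncouple the readouts.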